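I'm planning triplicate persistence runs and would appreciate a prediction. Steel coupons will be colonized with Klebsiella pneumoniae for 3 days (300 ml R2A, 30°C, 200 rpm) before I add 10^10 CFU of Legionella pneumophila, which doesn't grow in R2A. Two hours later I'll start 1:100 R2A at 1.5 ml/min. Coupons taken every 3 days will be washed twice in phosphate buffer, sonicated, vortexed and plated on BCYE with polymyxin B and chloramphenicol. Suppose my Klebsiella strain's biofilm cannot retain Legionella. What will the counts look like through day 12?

Your inoculum starts at about 3 × 10^7 CFU/ml. Flow replaces 0.3 vessel volumes per hour, halving the suspended population every 2.3 hours. With good mixing and no growth, that leaves roughly 2 × 10^4 CFU/ml after one day and only a few cells in the whole vessel by day 3. Liquid carried through two washes could therefore affect an immediate sample, but hardly a later one.

Could Legionella stay on the steel itself? Some may touch exposed patches, but three days of Klebsiella growth will have occupied or conditioned much of the surface. Those cells face continuous shear without multiplying, so occasional colonies are more plausible than a sustained population.

Sonication and vortexing then transfer the remaining cells to selective plates. Ordinary Legionella is sensitive to chloramphenicol, so I assume yours carries a resistance marker. Titering the inoculum on that same agar will confirm that it can be recovered.

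I would expect some counts if you sample just after inoculation, followed by a fall to near or below the detection limit by day 3, and essentially nothing on days 6, 9 and 12. The Klebsiella biofilm can persist throughout without appearing on these plates.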